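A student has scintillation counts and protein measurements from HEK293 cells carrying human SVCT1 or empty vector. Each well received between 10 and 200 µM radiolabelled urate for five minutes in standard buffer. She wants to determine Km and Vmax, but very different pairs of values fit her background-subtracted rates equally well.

Rates follow v = Vmax × S/(Km + S). At low S, this becomes v ≈ (Vmax/Km) × S, so separating the constants requires millimolar urate, which dissolves at pH 10.

Assuming uptake tracks bulk monoanion would predict a halved slope there. For SVCT1 over five minutes, however, the slope stays approximately unchanged, with no deduction needed for ionisation or stress.

Evidence is limited, so first confirm that mock-subtracted v/S at 10 µM matches between sodium-matched pH 7.4 and pH 10 buffers, with cells intact. Then extend S to 1.5 mM and report approximate pH 10 constants.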